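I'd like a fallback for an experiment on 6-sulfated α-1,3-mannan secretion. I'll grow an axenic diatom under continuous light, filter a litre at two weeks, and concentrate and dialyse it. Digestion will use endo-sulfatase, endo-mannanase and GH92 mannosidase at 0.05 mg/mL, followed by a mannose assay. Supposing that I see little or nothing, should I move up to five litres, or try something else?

The usual fear is that bacteria will eat the glycan, but your culture is axenic, so put that aside. Consider instead that your cleanup removes only small molecules before a delicate detection step. Anything that survives with the target can depress its signal, and scaling up supplies more of both. People analysing immune peptides by mass spectrometry face this when desalting carries polymers and detergents forward, probably suppressing the very ions they want to count.

Your dialysis bag will similarly hold the rest of the exudate's polymers, some of which probably inhibit the enzymes. Five litres might give another blank and persuade you, wrongly, that the strain makes no mannan.

Record any such blank as inconclusive. These enzymes can be entirely inactive on exudate until the mannan has been enriched by anion exchange, so try that next, or preferably first. About 200 mL can suffice for a good producer. Begin with a 1.35 M NaCl wash and a 2.5 M elution, keep the fractions, and use acid hydrolysis to find those rich in mannose. Desalt them before digestion.

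Even successful digestion leaves mostly mannose-6-sulfate, so your assay also needs a second, exo-acting sulfatase to liberate mannose. Reserve "not detected" for a purified fraction that remains negative with this addition and shows good recovery of spiked mannan.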